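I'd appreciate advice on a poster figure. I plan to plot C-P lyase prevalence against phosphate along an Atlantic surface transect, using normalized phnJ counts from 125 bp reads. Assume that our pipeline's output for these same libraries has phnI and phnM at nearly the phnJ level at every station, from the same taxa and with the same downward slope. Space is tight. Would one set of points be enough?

Yes, one set is enough. I would hesitate if phnJ were the only gene you had counted, because in many short-read surface ocean samples it exceeds phnI by something like a factor of ten. A shared decline with phosphate wouldn't settle prevalence either, since the genes can fall together while sitting at very different levels.

On your assumption, though, both partners match phnJ in amount, source organisms and slope, in the very libraries you are plotting. That is exactly when one marker makes a fair summary. Whatever separates these genes in other datasets, two more series would only repeat your first.

Put phosphate concentration on the horizontal axis and the phnJ-based percentage of genomes on the vertical axis, with one point per station. Fit the trend as you normally would. In the caption, name the marker and the housekeeping genes used for scaling, and add a short sentence saying that phnI and phnM give matching results. Then go ahead with the single panel.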